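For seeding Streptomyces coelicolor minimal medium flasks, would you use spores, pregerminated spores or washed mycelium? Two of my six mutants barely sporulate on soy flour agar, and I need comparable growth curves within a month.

I'd use washed, fragmented mycelium for all six mutants and the parent. Pregerminated spores give better synchrony, but two strains won't supply enough, and mixing inoculum types would confound the comparison.

1. Grow precultures in 50 mL of TSB or YEME/TSB in 250 mL flasks with springs, at 30°C and about 220 rpm. Start the poor sporulators early from macerated plate growth.
2. Harvest during active growth, usually at 24 to 48 hours and before pigment appears, then wash twice in carbon-free minimal medium.
3. Disperse each identically in a glass homogeniser and inoculate at equal biomass, around OD450 0.05 to 0.1. Springs and 5% PEG 6000 in the main flasks help limit pellets.
4. Follow three independent cultures per strain by dry weight, or total protein if volume is tight, since OD becomes unreliable with clumping. Compare rates and yields, as lag depends heavily on the inoculum.

Use week one for a pilot, including a flask without carbon to reveal carryover, and add a minimal medium preculture if that grows appreciably. Freeze mycelial aliquots in 20% glycerol so later precultures start alike.

If germination itself matters, compare the sporulating strains separately, giving spores ten minutes at 50°C before incubation in 2×YT.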